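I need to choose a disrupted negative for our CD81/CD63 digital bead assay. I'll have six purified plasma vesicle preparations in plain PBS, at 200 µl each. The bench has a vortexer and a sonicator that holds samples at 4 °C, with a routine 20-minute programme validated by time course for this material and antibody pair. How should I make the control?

Cooking the proteins is the obvious fear, but the cooling deals with that. The subtler issue is trusting destruction to abolish a readout that may need only one sturdy feature. Coral algae killed with formalin reportedly still shut out a viability dye, for unknown reasons.

For my signal to persist, pieces would have to keep both markers. That is probably why Tween-20 can increase the count. Extended sonication, however, takes it near background, and our programme's duration is already established for these vesicles and antibodies.

So the routine will do. I'll split each preparation, sonicate half for 20 minutes, and assay equal inputs of both halves beside a blank.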